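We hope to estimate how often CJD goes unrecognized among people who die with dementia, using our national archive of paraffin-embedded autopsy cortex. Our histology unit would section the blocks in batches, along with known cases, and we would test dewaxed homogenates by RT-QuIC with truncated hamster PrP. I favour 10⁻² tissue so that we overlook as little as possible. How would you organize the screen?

Your plan risks inflating the estimate. With this tissue and substrate, at least one assay gives signals in some prion-negative brains at 10⁻² to 10⁻³, and a few false calls could outnumber your missed cases.

Start in the histology unit. Every block gets one new blade for defacing and another for sampling. Suspect samples get a fresh cut, as retesting their homogenate cannot exclude contamination.

Then titrate confirmed cases and dozens of negatives from 10⁻² to 10⁻⁸, matched for formic acid exposure. Look for the widest separation, beginning at 10⁻⁴. That dilution finds most sporadic CJD but loses some weak cases, so allow for undercounting.

Count a brain when two or more of four wells rise and its mean peak fluorescence exceeds the negative mean by more than five standard deviations at that dilution. For a lone rise, add four wells, judge all eight, and recut if it recurs.

Validate on independent positives and dozens of matched negatives, then screen the whole archive at that one dilution.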